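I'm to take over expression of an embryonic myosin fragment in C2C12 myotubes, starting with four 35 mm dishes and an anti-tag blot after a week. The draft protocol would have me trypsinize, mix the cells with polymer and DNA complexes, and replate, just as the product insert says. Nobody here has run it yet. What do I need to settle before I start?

What I really need is myotubes, so the cells must come through transfection healthy and touching. That makes me wary of treating them in suspension. With a polymer, it can leave C2C12 cells rounded, apparently poorly differentiated, and expressing little. It might be polymer stress or simply the replating, and I don't need to settle that to choose. Could I just seed extra? No, two-thirds more cells doesn't cure it.

We have no working suspension protocol to preserve, and plating ahead is nearly free. I'll use attached cells at roughly 95% confluence.

I should check which bottle we have. For GenJet, each dish takes 2 µg DNA and 8 µL reagent in 200 µL serum-free DMEM, with 15 minutes on the bench and then 20 minutes on the cells at 37 °C. Another polymer may need different proportions.

It's tempting to put those complexes on a drained dish, but that lowers expression, probably because they don't cover it properly. I'll put 200 µL serum-free DMEM on each monolayer first and transfect in 400 µL altogether.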